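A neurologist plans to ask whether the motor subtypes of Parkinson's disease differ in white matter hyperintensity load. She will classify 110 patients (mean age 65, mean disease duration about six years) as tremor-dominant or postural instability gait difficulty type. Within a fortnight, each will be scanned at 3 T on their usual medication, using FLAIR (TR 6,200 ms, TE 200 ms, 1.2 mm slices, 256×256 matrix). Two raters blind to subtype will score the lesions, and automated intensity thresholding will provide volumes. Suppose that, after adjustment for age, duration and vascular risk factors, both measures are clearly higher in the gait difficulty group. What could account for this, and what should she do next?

I first wonder whether the scans could create the difference. Tremor-dominant patients might move more, blurring small lesions and misleading both the raters and the algorithm, so agreement between the measures doesn't exclude this. But parkinsonian tremor mainly affects the limbs, these patients are medicated, and dyskinesia could equally degrade the other group's images. Motion would have to erase a substantial share of lesion volume in one group, which should be visible on the scans. I think that is unlikely.

Next I consider how patients get their labels. Medication can suppress tremor while leaving balance problems, moving some people into the gait difficulty group. Much of that mixing would dilute a difference, although it could also concentrate patients whose gait resists levodopa. It affects what the subtype means, without making the measured lesions spurious.

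The larger issue is interpretation. White matter lesions impair gait and balance in older people without Parkinson's disease, so they could push a patient into this category by adding a second cause of disability. Adjusting for vascular risk factors doesn't remove that route, because people with similar risk factors sustain very different amounts of damage. Reduced mobility might also worsen vascular health, although I would expect that to contribute less.

I would therefore accept the association as real. The likeliest explanation is that coexisting small vessel disease disrupts frontal and subcortical gait networks and contributes to the phenotype. It does not establish a distinct form of Parkinson's pathology. She should check motion ratings by group, relate lesion volume and location to gait and tremor scores separately, and assess patients both off and on medication. She should then follow them, ideally alongside age-matched controls, to see whether baseline load predicts gait decline and conversion from tremor dominance, and whether its effect exceeds that in ordinary ageing.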